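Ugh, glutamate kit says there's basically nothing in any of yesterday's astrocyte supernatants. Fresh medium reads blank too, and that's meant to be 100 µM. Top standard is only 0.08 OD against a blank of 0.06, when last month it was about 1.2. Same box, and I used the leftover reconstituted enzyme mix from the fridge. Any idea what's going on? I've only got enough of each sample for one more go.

The leftover enzyme mix has most likely died in the fridge. Your standard failed along with everything else, so this plate says nothing about the supernatants, and their glutamate is probably fine. Don't use any more sample until you have a working curve. Keep them on ice if you can rerun today, or otherwise at -80 °C, since glutamine breakdown can add glutamate during storage.

Many reconstituted enzyme mixes need freezing in aliquots, so check the insert. The next suspects are degraded or omitted developer or cofactor, then the wrong wavelength. If the standards visibly changed colour, check the reader setting and reread the plate if you still have it. A bad standard alone wouldn't explain the blank medium.

Get a fresh enzyme vial and run just a blank, top standard and fresh medium in duplicate, comparing old and new enzyme with everything else the same. Bring the buffer to room temperature and follow the specified incubation, protected from light. If new enzyme restores the top standard to around 1.2, you have your answer. If both fail, replace the developer or use a new kit.

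Before committing the samples, run a full curve and confirm that fresh medium reads near 100 µM. Spike some spare medium, ideally spent, with a known amount of glutamate and look for 80 to 120% recovery. Use that spare medium to choose your dilution too, and keep it modest, because astrocytes can clear most of the glutamate and the true values may be low. Then run the samples that day with the same reagents, and freeze the remaining enzyme in single-use aliquots if the insert allows.

If you can spare even 5 to 10 µL of each sample, hold it back for LC-MS. That is also the best fallback if the kit still won't behave.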